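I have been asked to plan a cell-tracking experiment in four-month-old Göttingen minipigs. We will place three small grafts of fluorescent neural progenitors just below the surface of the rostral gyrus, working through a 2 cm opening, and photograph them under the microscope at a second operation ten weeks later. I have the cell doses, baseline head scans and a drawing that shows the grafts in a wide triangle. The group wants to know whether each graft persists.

The triangle assumes that the opening will frame the same cortex in ten weeks. These animals are growing, though, and the skull will thicken and remodel while the brain changes little in size and tilts relative to it. In young Yucatans, lateral cortex ends up under bone within 1–3.5 months while medial cortex stays exposed. I could mistake a buried graft for a dead one.

I will therefore put all three grafts in the half nearest the midline. That direction rests on qualitative observations in another breed, with no established margin, so I must check it in our first animal.

I will position the hole with the graft bed in its medial half. Because healing dura sticks to cortex and tears it on removal, I will slide a flat, clear silicone (PDMS) disk 5–10 mm under the dural edges. A 30–45 degree head-up tilt and end-tidal CO2 of 33–35 mmHg will make room. The disk gets glued to the dura, since it would otherwise wander and stitches tear out.

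I will inject through it in a front-to-back row, avoiding the sagittal sinus and its veins and leaving space for the objective. After photographing the vessels and measuring each graft's distance from the rim, I will fit a separate rigid polypropylene ring against ingrowth and close the skin completely, since pigs rub their heads.

At ten weeks, I will match the photograph and image the most medial grafts first. If one is absent, I will trace its vessels to the rim, extend the hole laterally, resecure the disk and check fluorescence before scoring it as lost. A uniformly opaque field means looking for a membrane under the disk, removing it and replacing the disk. Finally, repeating the rim measurements will show whether this breed shifts the way I assumed.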